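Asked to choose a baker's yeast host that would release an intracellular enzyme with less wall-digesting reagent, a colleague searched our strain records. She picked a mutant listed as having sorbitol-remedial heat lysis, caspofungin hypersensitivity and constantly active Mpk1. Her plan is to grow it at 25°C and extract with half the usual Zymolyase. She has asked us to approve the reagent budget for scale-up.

The saving depends on an easily digested wall, which these records do not establish. Yeast that retain glycerol develop high turgor and fortify their walls in response, yet show all the listed traits. Such a host could need more reagent than the current one.

Hold the budget until she has digestion curves. She should grow mutant and wild type to log phase at 25°C, wash them, and adjust them to about 0.7 A600 in water. After adding 150 µg/ml Zymolyase 20T, she should divide successive readings by the initial one. Untreated suspensions will show how much loss comes from osmotic shock.

Before developing the strain as a wall mutant, she should also measure its resting intracellular glycerol per A600 against wild type and fps1Δ, and see whether a gpd1Δ gpd2Δ derivative loses the listed traits. Resistance to digestion with elevated glycerol and suppression would indicate a pressure problem, and she should choose another host. Easy digestion with normal glycerol and no suppression would support her choice and warrant a small extraction at the reduced dose.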